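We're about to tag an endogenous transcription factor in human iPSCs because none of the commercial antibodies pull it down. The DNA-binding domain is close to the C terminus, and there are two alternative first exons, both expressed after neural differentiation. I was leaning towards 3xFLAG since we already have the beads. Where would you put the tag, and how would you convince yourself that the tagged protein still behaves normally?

I would put 3xFLAG at the C terminus, just before the stop codon, with a flexible glycine and serine linker of about 10 to 15 residues. That captures products of both first exons, provided they share the last coding exon, which you should confirm in RNA-seq from your neural cells. A small tag near a DNA-binding domain is often tolerated, but check the predicted structure and conservation first.

If the domain runs right to the end, or the tail is highly conserved, use the N terminus when both first exons are noncoding and share a start codon. Otherwise, try a poorly conserved, disordered stretch in a shared exon, or tag each isoform separately. V5 or HA is a good alternative if FLAG gives high background.

Use Cas9 ribonucleoprotein cutting within about 10 bp of the insertion and a single-stranded donor with 40 to 50 base arms, designed to prevent recutting while preserving the 3' UTR. Keep two or three independent clones, ideally homozygous, since an untagged allele can hide a defect.

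I would validate in this order:

1. Sequence across both alleles, check copy number to exclude a deletion posing as homozygosity, and confirm karyotype and pluripotency.
2. After differentiation, compare both transcripts with parental cells, and check protein size and nuclear localisation. An antibody that fails in IP may still let you compare protein levels by western.
3. Compare differentiation efficiency and target gene expression with unedited clones, ideally including a knockout to show what lost function looks like. This is the most convincing test.
4. Run ChIP-qPCR at likely targets, then look for reproducible ChIP-seq peaks centred on the expected motif. Use FLAG ChIP from identically differentiated untagged cells as the negative control.

Before months of cloning, express N- and C-terminally tagged cDNAs at low levels and compare them with untagged protein in a reporter assay. That can expose a bad position within a couple of weeks.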